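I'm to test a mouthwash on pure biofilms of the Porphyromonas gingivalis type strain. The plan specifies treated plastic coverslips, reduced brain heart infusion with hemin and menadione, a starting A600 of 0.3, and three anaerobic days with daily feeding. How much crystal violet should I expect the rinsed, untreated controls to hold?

That is a generous input, with nothing smaller alongside it. Useful output often climbs with input and then drops as competing processes take over. In pulldowns, loading DNA with more transcription factor can recover fewer partner proteins, possibly because escaped factor holds them in solution.

My input is cells, and my output is whatever stays attached. The controls could stain faintly or not at all, leaving no mouthwash effect to measure.

Heavier seeding can reduce or prevent P. gingivalis biofilm on bare plastic, though the evidence is thin and the cause unknown. I'll seed at 0.01, which should stain clearly at 72 hours despite the feeding. If the wells turn cloudy and the coverslips stay bare, I'll try 0.003 before anything higher.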